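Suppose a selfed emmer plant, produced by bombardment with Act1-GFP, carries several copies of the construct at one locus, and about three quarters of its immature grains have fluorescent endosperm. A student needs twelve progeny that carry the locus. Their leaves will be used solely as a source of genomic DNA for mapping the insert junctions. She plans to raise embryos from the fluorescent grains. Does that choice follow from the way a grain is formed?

Begin with the female side. The egg and both polar nuclei descend from one meiotic product, so they share a genotype. Let m be 1 if they carry the locus and 0 otherwise. The two sperm cells of a pollen grain also match each other, so define p likewise.

Double fertilization gives the embryo m + p doses of the locus and the endosperm 2m + p.

GFP fluorescence in endosperm requires 2m + p > 0. At least one of m and p must then be 1, so m + p > 0. Under normal fertilization, the embryo is a carrier. Selfing a hemizygous plant gives carriers with probability 1 − (1/2)² = 3/4, matching the supposed count.

This argument establishes inheritance only. In such emmer, fluorescent grains can give dark seedlings, so anyone needing expression in the plant must score seedlings from each event. The student needs only DNA, which a dark carrier supplies just as well. She should choose fluorescent grains as planned and raise twelve, with spares for failed germination.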